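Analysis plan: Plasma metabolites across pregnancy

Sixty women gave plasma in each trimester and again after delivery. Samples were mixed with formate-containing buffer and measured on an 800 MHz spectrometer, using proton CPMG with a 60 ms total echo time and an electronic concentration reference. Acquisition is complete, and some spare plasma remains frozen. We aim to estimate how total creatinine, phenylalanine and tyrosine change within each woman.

Rationale: Protein binding reduces CPMG areas, and albumin falls during pregnancy, so changing visibility could masquerade as changing concentration. We will estimate each loss from the broadening that accompanies fast-exchange binding.

Calibration: The factor 1 + 0.567 × broadening applies at 600 MHz and 80 ms, so we need our own line. At our settings, we will titrate albumin from 0 to 18 g/L into about 6 mM TSP containing formate. Regressing the ratio of protein-free to observed TSP area on shim-corrected broadening will give slope a and intercept b.

Correction: We will fit one resolved line per metabolite in every spectrum and in protein-free standards matched for buffer, temperature and apodization. Broadening is the sample-minus-standard full width at half maximum, in Hz, less the same difference for formate. Each visit gets its own factors:

Total = dilution-adjusted visible concentration × (a × Broadening + b).

No separate T₂ correction will follow, and unmeasurable lines will be excluded.

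Verification: Before modelling these linewidth-corrected estimates, we will compare them with methanol-extracted spare aliquots, seeking agreement within about 10%.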